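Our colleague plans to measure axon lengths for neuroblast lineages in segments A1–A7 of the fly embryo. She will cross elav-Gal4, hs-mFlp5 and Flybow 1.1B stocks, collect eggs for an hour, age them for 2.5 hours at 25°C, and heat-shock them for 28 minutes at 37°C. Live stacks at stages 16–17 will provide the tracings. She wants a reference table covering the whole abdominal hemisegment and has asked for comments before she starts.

The shock conditions are fine, but this single timing will leave about a fifth of her table poorly filled. NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4 delaminate late and are seldom labelled by a stage 5–8 pulse.

The main revision is to add different embryos shocked at stage 11, which do yield these lineages. She should age another one-hour collection for 6 hours at 25°C, then immerse the sealed plates once for 28 minutes at 37°C. Holding them for 20 hours at 14.5°C and 2 hours at 25°C is one practical way to reach imaging age.

She should also qualify what the table represents. Under both timings, early neuroblasts usually give clones without their first-born neurons, so aCC and pCC will generally be missing from NB1-1. NB2-4 clones lack their motorneuron, and NB5-5 may remain unidentified. Matching cell positions and remaining projections to DiI references will help her name partial clones.

I recommend proceeding with both cohorts and reporting the lengths as measurements of labelled neurons only.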